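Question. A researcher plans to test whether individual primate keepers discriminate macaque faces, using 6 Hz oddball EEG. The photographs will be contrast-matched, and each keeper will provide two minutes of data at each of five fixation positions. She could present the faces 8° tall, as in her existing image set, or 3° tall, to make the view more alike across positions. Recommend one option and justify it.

Model answer. The second option makes conditions more alike by scaling down items that already differ only slightly. When each item is replaced almost at once, scaling down can erode the response to those differences, possibly because there is too little time to extract finer detail. Results then hover around the detection threshold and can look inconsistent across conditions.

With human faces this is a large effect: at 3°, only about one adult in seven is significant at all five positions, and most show a mixture of hits and misses. Macaque faces also differ in subtle ways, so a similar loss is plausible, though not established. The researcher could wrongly conclude that experienced keepers cannot distinguish the animals, or can do so only when looking at one feature.

She should use 8°. Detection for human faces plateaus near 6.7°, but that value cannot be assumed for another species, so she should first compare 8° with 12° in several keepers. Similar detection would support 8°, while a clear gain would favour going larger. She should retain all five positions, since even the compromise for human faces, just below the nasion, is tentative, and interpret differences between them only at a size where most keepers are significant throughout.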